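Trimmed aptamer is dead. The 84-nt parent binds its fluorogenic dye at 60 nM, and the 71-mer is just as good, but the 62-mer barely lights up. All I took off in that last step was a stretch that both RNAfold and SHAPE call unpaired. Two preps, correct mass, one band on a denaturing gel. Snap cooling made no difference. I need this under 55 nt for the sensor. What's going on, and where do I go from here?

Most likely some of those nine nucleotides form part of the dye pocket or a tertiary contact supporting it. Unpaired doesn't mean dispensable: RNAfold misses pseudoknots, triples and, by default, G-quadruplexes, while SHAPE without dye can miss residues that only become ordered on binding. The other possibility is that the 62-mer prefers a wrong fold or dimer, which snap cooling won't necessarily fix.

The quickest test is to substitute that stretch in the 71-mer, three bases at a time, choosing changes that preserve the predicted fold. Dead variants identify what to keep. Then set that end in single-nucleotide steps, since one or two residues can decide the fold. Run the 62-mer and 71-mer on a native gel too, with your usual potassium and magnesium. If substitutions are tolerated and the 62-mer runs oddly, stabilise its closing stem with two G-C pairs. Titrate the dye into the micromolar range, with blanks, to distinguish weak binding from a dim complex.

To get under 55 nt, return to the 71-mer and take up to 17 from elsewhere. Compare SHAPE with and without dye, then shorten unaffected hairpins to three or four pairs capped with stable tetraloops. Test each cut before combining them. If the 62-mer looks misfolded, also try a few shorter versions, moving each end separately. Removing a leftover strand that mispairs can restore folding, though a compact aptamer may have no smaller core. Circular permutation may let you remove more by moving the ends into a dispensable stem.

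If that stalls, reselect from a doped pool of shortened variants, or split the aptamer if your limit is per strand.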